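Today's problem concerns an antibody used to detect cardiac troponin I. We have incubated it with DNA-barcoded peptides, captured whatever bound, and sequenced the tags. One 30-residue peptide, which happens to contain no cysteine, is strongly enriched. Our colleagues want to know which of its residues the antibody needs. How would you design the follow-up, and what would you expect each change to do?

Let us make our predictions first. You may think that changes outside the epitope will do nothing, or that adding one cysteine will link two peptides and improve capture. In this assay, you should expect cysteine to reduce enrichment, however far it sits from the epitope. Other flanking replacements can push the score well up or well down, with no dependable direction for any amino acid. A falling score is therefore insufficient evidence of a contact.

Now for the design. Find the epitope with overlapping peptides, then trim from each end, padding the other end with alanine, glycine, serine and threonine to preserve length. Make all 19 replacements at every position and run them in triplicate with wild type and plenty of nonbinders. If you need a smaller panel, put each replacement at several flanking sites, so you can distinguish residue from position.

When the reads arrive, convert them to reads per million. Bin the peptides by their abundance in buffer-only controls, and subtract each peptide's control mean. Z is that value minus the bin mean, divided by the bin standard deviation, both taken from the bin's 95% highest-density interval.

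Next comes the step that protects your interpretation. Sort the flanking variants by the residue introduced, and compare them with the wild-type range. Divide each cysteine variant's Z by wild-type Z and take the median. That estimates your penalty, while the scatter of the others shows what context alone can do.

With a strong parent, call a position critical when at least 12 of 19 replacements average below a Z of 5. Cysteine alone never qualifies. Check that your calls lie inside the trimmed epitope, and confirm important affinity claims by surface plasmon resonance.

Remember that this expectation rests on few antibodies, and disulfide formation is an untested explanation. It may not hold under reducing conditions or when the parent already contains cysteine.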